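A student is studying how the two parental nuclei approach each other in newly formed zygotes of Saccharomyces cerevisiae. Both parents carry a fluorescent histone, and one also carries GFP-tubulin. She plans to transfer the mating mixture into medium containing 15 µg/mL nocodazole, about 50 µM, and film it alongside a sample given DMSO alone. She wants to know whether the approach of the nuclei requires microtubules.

Nuclei keep moving in nocodazole either because they need no microtubules or because some microtubules survive. Survival is a concern when a yeast dose is borrowed for acute treatment of a filamentous fungus, since Podospora anserina needs about 350 µM for immediate clearance. These zygotes, however, are budding yeast, for which 50 µM is the established dose. The student should proceed as planned and compare nuclear movement with the matched DMSO control. Laboratories report mixed results with this drug, so she should check the GFP channel for microtubule loss as she films.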